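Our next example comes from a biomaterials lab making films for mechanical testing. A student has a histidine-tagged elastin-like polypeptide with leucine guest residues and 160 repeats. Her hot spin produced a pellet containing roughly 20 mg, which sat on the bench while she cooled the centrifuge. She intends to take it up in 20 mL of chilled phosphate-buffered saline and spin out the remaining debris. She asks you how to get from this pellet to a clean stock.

A pellet like hers forms because warming makes the chains shed water and gather into a dense phase, which sediments along with some contaminants. Cooling lets the chains dissolve again, while denatured contaminants stay insoluble. The cold spin then separates the two.

When does that go wrong? Short, hydrophobic chains, notably leucine constructs of about 20 repeats, can stay assembled far below the temperature that brought them together. Above roughly 0.4 mg/mL, the cold spin can throw much of that product away. For those, you would limit cycling, work dilute, minimize warm time, and bath sonicate on ice for around half an hour before spinning. Even 40-repeat leucine chains can retain some particles.

Now, how long is hers? It has 160 repeats. Leucine chains of 80–160 repeats come back into solution on cooling at concentrations like her 1 mg/mL, so the ordinary procedure is right, and the wait on the bench is no reason to change it.

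First, she drains off any remaining warm supernatant and puts the tube on ice. Second, she adds her 20 mL of cold buffer. Third, she pipettes gently or rocks the tube in the cold until the protein pellet has dissolved. Fourth, she centrifuges in the chilled rotor. Fifth, she transfers the supernatant, which contains her product, to a clean cold tube. Finally, she measures its concentration and checks purity on a gel, repeating the cycle if contaminants remain.

Bear in mind that this length pattern rests on a narrow family of constructs, and reports from other labs are mixed. She can confirm it for her protein, as you should for yours, by loading some of the cold pellet beside the supernatant on that same gel. She should expect most of the product in the supernatant.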